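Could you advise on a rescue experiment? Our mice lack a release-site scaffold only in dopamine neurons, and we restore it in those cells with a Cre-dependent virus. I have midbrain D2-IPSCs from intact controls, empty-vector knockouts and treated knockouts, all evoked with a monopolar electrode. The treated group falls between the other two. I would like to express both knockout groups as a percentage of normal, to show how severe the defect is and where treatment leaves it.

Your electrode excites fibers indiscriminately, whereas your deletion and rescue affect only dopamine neurons. Norepinephrine axons will add D2 current in all three groups. That addition is modest beside a normal response, but might be half of your empty-vector signal, making the defect look milder. Subtracting a sulpiride trace cannot separate sources that share a receptor.

Make new recordings in every group, using one cell per slice with glutamate and GABA receptors blocked. Evoke a response each minute and average three stable peaks. Add the α2 agonist UK14,304 at 1 µM for about eight minutes to inhibit those axons, and average three plateau peaks. Then replace it with 1 µM idazoxan for a similar period. The response should rebound if the decline was caused by the drug.

Using per-mouse averages, divide each knockout group's amplitude in UK14,304 by the intact group's amplitude in UK14,304, and multiply by 100.

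The axonal share is not well established across preparations, so examine your own losses. They should be similar in picoamperes across all three groups.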